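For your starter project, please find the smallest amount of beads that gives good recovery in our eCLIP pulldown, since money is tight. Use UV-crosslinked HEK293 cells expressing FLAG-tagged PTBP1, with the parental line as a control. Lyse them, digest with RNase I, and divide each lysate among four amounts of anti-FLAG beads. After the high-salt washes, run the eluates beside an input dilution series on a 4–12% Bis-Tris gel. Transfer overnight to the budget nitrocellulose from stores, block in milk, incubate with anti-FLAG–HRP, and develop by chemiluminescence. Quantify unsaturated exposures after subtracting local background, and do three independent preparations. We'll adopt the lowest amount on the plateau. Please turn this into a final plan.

I need a plateau to mean that the beads have captured all the available PTBP1, so I should consider what else could flatten the curve. Camera saturation is covered by the exposures, and splitting each lysate keeps expression and digestion constant across bead amounts. Crosslinked RNA could smear the band, but only a small fraction of the protein should be crosslinked, equally in every aliquot. The directly conjugated antibody avoids a secondary lighting up the bead antibody, and the parental line will show nonspecific bands.

Invisible antibody is still on the membrane, however. With a denaturing elution, more beads release more heavy chain, which runs at roughly 50 to 55 kDa, close to tagged PTBP1. It could distort the band or compete for binding sites, especially on inexpensive nitrocellulose whose capacity I don't know. Rising recovery could then be offset by falling detection, giving an early plateau and persuading us to use too few beads. The input dilutions contain no heavy chain, so they could look perfectly linear, while the parental eluates have no FLAG signal to suppress. Three preparations would simply repeat the bias. I am not sure the effect would be large, but it would grow with the very quantity I am varying.

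Buying better membrane would cost money without proving the problem had gone. The unbound fraction is a more useful check, because it is essentially the same material as the input and should contain almost no bead antibody.

I'll run the protocol as written, but save each supernatant before washing and blot equal fractions beside the input dilutions. I'll adopt the lowest bead amount at which the eluate signal has levelled off and the unbound PTBP1 has stopped falling across the three preparations. If the eluates flatten while depletion keeps improving, I'll choose from the depletion curve.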